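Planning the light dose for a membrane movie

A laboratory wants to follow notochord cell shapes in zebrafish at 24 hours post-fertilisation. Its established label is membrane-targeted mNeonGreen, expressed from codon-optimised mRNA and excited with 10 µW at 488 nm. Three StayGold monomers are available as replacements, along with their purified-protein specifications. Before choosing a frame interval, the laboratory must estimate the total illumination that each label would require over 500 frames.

Base the budget on brightness in embryos, since even discounted purified-protein figures can halve the apparent requirement. Allow about 10 µW for mStayGold, 20 µW for StayGold-E138D and more than 10 µW for mBaoJin. These proteins offer slower bleaching, with no saving in light. The estimates come from one microscope, so verify them by co-injecting equally tagged mScarlet3 mRNA and measuring background-subtracted green/red ratios at fixed settings. Below saturation, multiply 10 µW by the mNeonGreen ratio divided by the candidate's ratio. Multiply that power by total illumination time to obtain the energy delivered.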